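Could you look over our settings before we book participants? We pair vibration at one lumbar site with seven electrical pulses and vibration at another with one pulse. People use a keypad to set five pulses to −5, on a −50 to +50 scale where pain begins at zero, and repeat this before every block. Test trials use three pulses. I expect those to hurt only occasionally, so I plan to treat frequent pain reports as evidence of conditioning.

You could report a calibration error as conditioned pain. Self-set currents can hurt enough at test to outweigh both your lower target and your shorter train, leaving most trials painful with either cue.

Pilot with automatic, unpredictable tests among conditioning trials, aiming for about half painful across cues. If there are too many, try two pulses or −10, then repilot these unproven adjustments, confirming that seven pulses remain painful. Repeating the keypad procedure will not cure the bias, so watch for ratings rising alongside current. Judge conditioning by each participant's difference between cues.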